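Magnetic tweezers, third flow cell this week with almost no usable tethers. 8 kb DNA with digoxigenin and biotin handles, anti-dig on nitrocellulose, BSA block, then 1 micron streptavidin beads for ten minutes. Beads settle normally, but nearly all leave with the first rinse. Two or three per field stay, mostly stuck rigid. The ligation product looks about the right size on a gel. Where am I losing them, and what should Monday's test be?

Most likely few molecules carry both handles, since a gel barely distinguishes 8 kb with and without a short handle. Next I'd suspect inactive anti-dig, then old beads.

On Monday, run your DNA beside a proven construct, using the same surface and beads. If only yours fails, try tenfold more, then remake the handles and ligation. If both fail, use fresh anti-dig at 100 µg/mL for an hour or more, then fresh beads.

Without control DNA, mix yours with excess beads and run the supernatant on a gel. Depletion clears the biotin end and beads, leaving the dig handle or antibody.

Keep the magnets well away during binding, rinse slowly, and flush out unbound DNA before adding beads, because free biotin handles compete for them.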